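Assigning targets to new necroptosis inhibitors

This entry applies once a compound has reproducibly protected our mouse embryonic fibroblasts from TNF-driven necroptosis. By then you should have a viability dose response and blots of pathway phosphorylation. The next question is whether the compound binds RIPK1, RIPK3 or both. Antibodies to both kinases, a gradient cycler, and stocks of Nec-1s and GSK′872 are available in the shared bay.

1. Begin with recombinant mouse kinase domains. GSK′872 shifts purified RIPK3 but leaves endogenous RIPK3 melting like vehicle, so it cannot validate a cellular thermal shift assay (CETSA).

2. Test binding with SYPRO Orange, using 6–12 µg protein per 25 µl and ramping from 25 to 80 °C at 1 °C per minute. Run threefold compound dilutions from 30 µM against vehicle. Include 30 µM GSK′872 to show that RIPK3 can respond.

3. Confirm by ADP detection, because stabilization does not measure inhibition. Incubate 10 nM RIPK3 or 200 nM RIPK1 with 10 µM ATP for four hours. Set full RIPK3 inhibition with 1 µM GSK′872.

4. Check cellular RIPK1 engagement by CETSA, where Nec-1s does work. After an hour at 20 µM, heat cells for three minutes at 44–52 °C.

5. Record RIPK3 as probably spared only when both purified assays are negative with working controls. Otherwise a dual inhibitor could be filed as selective.

6. Investigate any repeatable cellular RIPK3 shift, since the evidence here is sparse and other ligands may behave differently.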